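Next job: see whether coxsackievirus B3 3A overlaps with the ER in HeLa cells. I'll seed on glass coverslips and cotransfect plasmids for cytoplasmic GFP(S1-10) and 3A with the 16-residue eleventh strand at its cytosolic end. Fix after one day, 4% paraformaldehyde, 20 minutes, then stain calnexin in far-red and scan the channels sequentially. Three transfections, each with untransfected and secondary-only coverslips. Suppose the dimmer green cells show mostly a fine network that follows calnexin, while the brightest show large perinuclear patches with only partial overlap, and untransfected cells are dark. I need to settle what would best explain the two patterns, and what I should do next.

The best explanation is expression level. At low levels, 3A lies mainly on the ER, while at high levels it accumulates on remodelled or clustered secretory membranes containing less calnexin. Next, quantify overlap against brightness, titrate the 3A plasmid down and identify the patches with additional markers.

This fits a membrane-anchored protein that inhibits ER-to-Golgi transport and disrupts the Golgi. Transient transfection gives a wide range of doses, so both patterns can occur on one coverslip.

Could the dim signal come from an unpaired GFP fragment? Untransfected cells don't test that, but strand 11 has no chromophore, and GFP(S1-10) barely forms one without it. Any residual glow from that soluble fragment would be diffuse and could not trace calnexin or form these patches. Both patterns can be read as tagged 3A.

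Using single sections with no saturated pixels, measure total green intensity and its correlation with calnexin in each cell's cytoplasm, treating the three transfections as the replicates. Then try roughly threefold and tenfold less 3A plasmid, keeping GFP(S1-10) and total DNA constant, and add an earlier fixation at about 12 hours. Both changes should favour the network if accumulation drives the patches. Stain parallel coverslips for ERGIC-53 and GM130 to see whether the patches contain intermediate-compartment or Golgi material.

For now, record that 3A overlaps the ER at low expression and only partly at high expression.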